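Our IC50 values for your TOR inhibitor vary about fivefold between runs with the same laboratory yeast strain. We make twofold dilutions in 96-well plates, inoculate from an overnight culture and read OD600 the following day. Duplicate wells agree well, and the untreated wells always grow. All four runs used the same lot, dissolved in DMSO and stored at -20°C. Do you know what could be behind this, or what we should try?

The likeliest cause is the inoculum, since overnight cultures vary in density and growth phase, and TOR inhibitor sensitivity depends on both. Agreeing duplicates point to differences between runs.

- Grow cells to log phase and start every well at the same OD600, around 0.01.
- Read at a fixed control density before saturation, since inhibited wells catch up and inflate the IC50. Resuspend before reading.
- Rule out precipitation or stock deterioration by using fully dissolved, single-use aliquots. Dilute serially in DMSO, then into medium, keeping DMSO constant at 1% or less.

To distinguish these, compare overnight and log-phase inocula with old and fresh stock on one plate, reading at several times. If variation persists, calculate IC50 from growth rates and use one batch of medium. Twofold variation is normal.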